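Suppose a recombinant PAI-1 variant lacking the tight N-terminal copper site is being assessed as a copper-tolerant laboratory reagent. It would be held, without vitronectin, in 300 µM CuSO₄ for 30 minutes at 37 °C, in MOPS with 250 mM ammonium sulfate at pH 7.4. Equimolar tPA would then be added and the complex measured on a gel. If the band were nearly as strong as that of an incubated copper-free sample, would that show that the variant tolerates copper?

Background-subtracted band intensity tracks active protein, so survival is S = band with copper ÷ incubated copper-free band. S exceeds one half whenever the dose lies below the midpoint, D.

But D depends on the buffer. For wild-type PAI-1, it rises from roughly 150 µM in 100 mM ammonium sulfate to beyond 1 mM in 250 mM, and this variant is masked too. Since 300 µM lies well below the high-salt midpoint, even sensitive protein gives a strong band.

Withhold the claim. Repeat with zero and 5–1000 µM copper in 100 mM ammonium sulfate, at matched pH, and judge tolerance there.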